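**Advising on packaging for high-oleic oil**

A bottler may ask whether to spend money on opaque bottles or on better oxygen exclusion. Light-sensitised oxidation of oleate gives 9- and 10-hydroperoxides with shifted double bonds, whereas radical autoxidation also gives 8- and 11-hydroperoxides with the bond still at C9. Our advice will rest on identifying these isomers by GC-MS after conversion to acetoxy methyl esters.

1. Split the esters, because dimethyl disulfide alone could suggest the wrong pathway. Some trans allylic acetates give mainly two mono(methylthio) thioethers instead of a bis adduct.
2. Give one portion four days with dimethyl disulfide and iodine at room temperature. Assign thioethers only to three-carbon units, which both pathways share.
3. Hydrogenate the other over Adams' catalyst to place the oxygen. The double bond joins the unit's remaining carbons.
4. Prioritise opaque bottles if oxygen lies overwhelmingly at C9 and C10, and oxygen exclusion if C8 and C11 contribute comparably.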